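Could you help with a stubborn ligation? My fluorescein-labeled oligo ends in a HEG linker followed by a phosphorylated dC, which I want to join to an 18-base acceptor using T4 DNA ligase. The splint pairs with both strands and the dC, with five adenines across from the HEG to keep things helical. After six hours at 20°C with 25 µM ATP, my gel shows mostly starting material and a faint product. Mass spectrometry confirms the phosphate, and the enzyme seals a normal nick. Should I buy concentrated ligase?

A lane like yours arises when the tethered nucleotide rarely reaches the junction, and your five adenines are the likely reason. Stacked, they span about 28 Å. HEG measures 24.5 Å fully extended and typically spans 0.79 times that, or about 19 Å. Extra enzyme will not close that distance.

Order a splint with two thymidines opposite the HEG, since two bases span 18.6 Å. Order a five-thymidine version too. Thymidines seem to loop out, so it should clearly beat your current splint. That mechanism is inferred from yields and geometry, which makes the comparison worth running. Do not delete the spacer altogether, as that also ligates poorly.

Use 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. Keep your ATP where it is, because going above 33 µM tends to strand the adenylated intermediate. Sample over six hours and again at twenty, and include a splint mismatched at the dC. With two thymidines, expect most of the substrate to join within six hours. If a band builds up about one nucleotide above substrate, lower the ATP, check pairing or incubate longer.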